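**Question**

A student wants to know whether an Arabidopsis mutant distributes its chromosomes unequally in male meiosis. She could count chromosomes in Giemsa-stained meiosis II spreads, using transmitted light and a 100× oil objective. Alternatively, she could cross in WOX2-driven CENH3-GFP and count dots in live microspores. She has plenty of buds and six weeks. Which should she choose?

**Model answer**

Arabidopsis chromosomes are small, but her objective is adequate for well-spread cells.

Counting spots in young reproductive cells raises a subtler issue, since tissue can contribute to the channel used for a label. Blood does so in mouse calcium imaging, altering fluorescence independently of calcium. Arabidopsis meiocytes, tetrads and young microspores can likewise show a green autofluorescent dot until the mid-uninucleate stage. Reports are mixed, so GFP users should check nontransgenic buds. They count late uninucleate spores, once WOX2 signal has appeared and while the single nucleus is decondensed.

That dot can only be miscounted if fluorescence is being detected. Her spreads are read by the light that stained chromosomes absorb, with no fluorescence channel involved.

She should use the spreads and save the time needed for crossing. She can count each chromosome group in well-spread meiosis II cells as usual, scoring departures from five.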